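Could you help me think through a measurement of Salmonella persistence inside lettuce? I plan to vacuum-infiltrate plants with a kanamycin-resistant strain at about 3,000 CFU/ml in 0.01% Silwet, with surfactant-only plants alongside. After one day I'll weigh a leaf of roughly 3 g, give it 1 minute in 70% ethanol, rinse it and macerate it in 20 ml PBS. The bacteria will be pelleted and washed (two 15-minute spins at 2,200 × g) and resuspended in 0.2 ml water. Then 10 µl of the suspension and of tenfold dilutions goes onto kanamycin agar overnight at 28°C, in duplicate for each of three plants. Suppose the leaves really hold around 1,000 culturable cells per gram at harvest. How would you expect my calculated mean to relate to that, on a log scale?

I start with the arithmetic: 3 g holds about 3,000 cells, so 10 µl of a 0.2 ml suspension should give 150 colonies, and the first dilution 15. Could small volumes wreck that estimate? Counting noise at 150 is about 8%, and pipetting adds a few percent. A half-log error needs a threefold mistake, so I'm comfortable using the undiluted plates.

Next I wonder whether ethanol kills internal cells, particularly after Silwet has helped liquid through the stomata. A day later, though, the leaf should have lost its water-soaking, and a minute's dip should mainly affect surfaces and cut edges. Rinsing and 20 ml of PBS make carryover negligible. Brief exposure to water, and kanamycin for a resistant strain, should cost little.

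The spins seem the likeliest source of loss. Fifteen minutes at 2,200 × g should collect most cells, but some will leave with the supernatant. Leaf debris also swells the final suspension, so I'd use its actual volume. Together these might cost roughly 20–50%, whereas losing a log would take 90%.

I'd expect your mean to be close to the true 3.0 log CFU/g and slightly low, roughly 2.7–2.9, with no Salmonella on the surfactant-only plates.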